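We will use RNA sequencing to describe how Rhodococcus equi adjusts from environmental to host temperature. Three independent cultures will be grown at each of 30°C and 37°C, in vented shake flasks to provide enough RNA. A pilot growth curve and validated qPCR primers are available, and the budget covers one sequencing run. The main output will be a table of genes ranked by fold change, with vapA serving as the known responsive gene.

The ranking depends on an uninduced baseline. Plastic vessels can raise vapA transcript by tens of times at 30°C, making a strongly regulated gene appear weakly regulated. Library normalization cannot repair this, because the extra RNA is really present.

1. The culture instructions will specify glass for every starter and flask. "Vented flask" could be read as disposable plastic, and no choice of supplier guarantees an inactive lot.
2. Starters will grow overnight in brain heart infusion near pH 7, at 30°C and 200 rpm.
3. Each will be diluted to an OD600 of 0.1 in two loosely capped 250 ml glass flasks, one per temperature, each holding 25 ml.
4. We will harvest at the same growth phase, using the pilot curve, and verify that pH has not dropped. Cells may be spun briefly in plastic before prompt RNA stabilization.
5. Before making libraries, we will run RT-qPCR. For each gene, Q = A^(Cq in 30°C glass − Cq in the sample), with A being its measured amplification factor per cycle. We will divide Q for vapA by the geometric mean Q of gyrB and gapdh, after confirming their stability.
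6. We expect low but measurable vapA at 30°C and around a hundredfold more at 37°C, with acceptance limits drawn from our replicates. A small gap will prompt a check of the vessels first.
7. Should plastic become necessary, several flasks from each lot must match glass at 30°C within replicate variation, at identical fill and shaking. Accepted lot numbers will be recorded.
8. We will then sequence, model counts by temperature and starter, and rank changes against the 30°C glass cultures.

Evidence for the vessel effect is limited, and its size in flasks or exponential cultures is unknown. Establishing whether other genes respond would require our own comparison of plastic with glass.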